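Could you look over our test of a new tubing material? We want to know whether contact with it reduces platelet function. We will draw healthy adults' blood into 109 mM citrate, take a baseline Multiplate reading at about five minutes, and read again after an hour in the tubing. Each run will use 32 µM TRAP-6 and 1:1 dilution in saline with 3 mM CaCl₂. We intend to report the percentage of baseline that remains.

Move your baseline, because it could hide real damage. With calcium, the TRAP response at five minutes is roughly 30% lower than at 30 minutes. Its natural rise could cancel a loss caused by the tubing.

Rest the blood for 30 minutes, take the baseline, and then begin the hour's exposure. Keep an unexposed portion and test it alongside the exposed one at 90 minutes. Use 154 mM NaCl with 3 mM CaCl₂ throughout, which at these times gives about 20 units more than plain saline.

At five minutes the order is reversed, and plain saline leads by about 20 units. If you must have a reading that early, use plain saline and give it its own reference range, outside your percentage calculation.

Why would calcium lower the early response? The cause is not known. Activation during the draw may briefly blunt platelets, but that is a guess, and it does not explain why calcium makes matters worse.

Use rested blood with calcium, and judge the tubing against the unexposed portion of the same age.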